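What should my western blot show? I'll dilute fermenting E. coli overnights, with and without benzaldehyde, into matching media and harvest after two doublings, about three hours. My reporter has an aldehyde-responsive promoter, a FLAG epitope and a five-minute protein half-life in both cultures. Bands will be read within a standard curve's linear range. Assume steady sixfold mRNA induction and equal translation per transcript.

Best answer: People will warn about saturated bands, but your linear range covers that.

More interesting is the early harvest, since living samples can retain the effects of former surroundings. Cereal leaves predict winter survival better after weeks of frost, possibly because their membranes have changed. In E. coli, an untreated overnight can induce aldehyde-responsive genes more than a treated one, so leftover control protein may mask induction, regardless of matched media or absent stationary-phase markers.

That requires protein that survives until harvest. Yours goes through some thirty-six half-lives, leaving effectively none of the overnight's supply. Both the blot and the RNA will describe current expression.

Expect a band roughly six times stronger with treatment. Keep your overnights and your harvest time, load equal total protein, and compare the ratios as usual.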